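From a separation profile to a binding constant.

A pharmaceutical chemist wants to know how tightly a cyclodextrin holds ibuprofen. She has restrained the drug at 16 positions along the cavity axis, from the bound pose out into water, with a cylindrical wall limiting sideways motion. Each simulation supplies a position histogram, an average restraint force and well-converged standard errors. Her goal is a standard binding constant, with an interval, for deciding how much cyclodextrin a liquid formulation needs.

A binding constant integrates exp(−F/RT) over the bound region, so an error of about 6 kJ/mol in well depth changes it tenfold at room temperature. The profile F therefore deserves most of the care.

A Gaussian process can combine histograms and forces, but its noise should be estimated along with its kernel. Inserting the measured standard errors asserts that sampling explains every residual. Since the kernel is only an approximation, its length scale may then collapse to accommodate the remainder, deforming the well. Even excellent standard errors give no protection.

Begin by collecting the bias-corrected histogram free energies and the gradients in a vector y. Construct their joint covariance K from w² exp[−(x−x′)²/(2ℓ²)] and its derivatives. Write C = K + blockdiag(σf²I, σd²I), adding a little jitter, with one unknown noise for all values and another for all gradients. Give ln ℓ, ln w, ln σf and ln σd broad normal priors suited to the window spacing and observed magnitudes, leaving room for noise far above sampling error.

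Next, remove the arbitrary window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns histogram values to windows and is zero for gradients. Add the log priors to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] and explore this target with the No-U-Turn sampler. Start with four dispersed chains, 500 warmup steps and 1,000 draws, continuing until R̂ is under 1.01 and effective sample sizes exceed 200.

For each parameter draw, generate a conditional profile and zero it in bulk water. Integrate its Boltzmann factor over the bound region, multiply by the cylinder's cross-sectional area, and divide by the standard volume, 1.66 nm³. Provided the wall leaves the bound state undisturbed, these values give the constant and its interval.

Finally, check for several modes or ℓ far below the window spacing, and confirm that discarding data increases uncertainty. Experience with this treatment is narrow, so compare with a weighted histogram profile wherever sampling is good. Intervals tend to remain optimistic, and with sparse windows a zero prior mean lowers barriers.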